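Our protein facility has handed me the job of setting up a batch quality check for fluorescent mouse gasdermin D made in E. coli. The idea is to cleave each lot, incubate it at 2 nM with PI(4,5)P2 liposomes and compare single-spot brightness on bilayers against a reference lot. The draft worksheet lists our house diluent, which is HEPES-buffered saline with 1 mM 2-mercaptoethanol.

I should drop the mercaptoethanol, exchange any reductant out of the gasdermin and caspase, and score spot density before brightness. Our diluent could suppress stable binding at 2 nM, and brightness alone would overlook whatever rinsed away. Experience elsewhere is mixed, so I will verify this by splitting the reference lot between the two buffers. Before anyone argues for protecting the cysteines, I will test whether they are already S-acylated, as they can be in bacteria, by blocking free thiols and comparing capture with and without hydroxylamine.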